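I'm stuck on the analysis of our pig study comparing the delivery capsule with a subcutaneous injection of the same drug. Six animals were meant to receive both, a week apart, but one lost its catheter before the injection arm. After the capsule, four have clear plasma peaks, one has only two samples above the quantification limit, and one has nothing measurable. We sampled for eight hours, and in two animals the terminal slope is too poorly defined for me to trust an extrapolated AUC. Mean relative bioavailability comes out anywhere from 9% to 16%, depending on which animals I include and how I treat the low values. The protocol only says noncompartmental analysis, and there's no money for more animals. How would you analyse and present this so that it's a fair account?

I'd use AUC from zero to eight hours, without extrapolation, and base the primary comparison on all five animals with both arms, including any poor responders. Failed delivery is part of the capsule's performance.

- Use linear-up, log-down trapezoids and set values below the quantification limit to zero. Keep the two-sample profile, flagged as imprecise, and count the unmeasurable one as zero.
- Calculate each animal's dose-normalised capsule-to-injection ratio. Report every value, the arithmetic mean with its confidence interval, and the median and range. A geometric mean can't accommodate zero.
- Include the catheter animal in the capsule AUC, Cmax and Tmax summaries where measurable.
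- Give a small sensitivity table: half the quantification limit for low post-dose values, all six animals using the mean injection AUC for the missing arm, and clear responders only, labelled as conditional on successful delivery.

Plot every animal's profiles with the quantification limit marked. State that these rules were chosen after seeing the data, and that the eight-hour ratio may differ from total bioavailability if either curve is still elevated.

Your headline could read: "Exposure was clear in four of six animals, marginal in one and unquantifiable in one. Mean relative bioavailability over eight hours was X% (five pairs), ranging from Y% to Z% across sensitivity analyses."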